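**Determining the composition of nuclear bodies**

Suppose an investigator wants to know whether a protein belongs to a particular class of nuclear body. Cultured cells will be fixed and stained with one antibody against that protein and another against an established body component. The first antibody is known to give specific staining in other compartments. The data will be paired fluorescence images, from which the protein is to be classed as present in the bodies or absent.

The usual approach is to overlay the channels and call unstained bodies negative, but this assumes that an antibody working elsewhere also works inside them. At least one p32 antibody detects an overexpressed fusion in nucleoplasm and cytoplasmic clumps yet fails in its nuclear puncta. The reason is unknown, as is how widely this occurs. Staining the established component validates only that component's antibody.

To test the antibody that matters, express a fluorescent fusion of its target. Preserve the epitopes, and remove a targeting signal if that is needed for nuclear entry. Include cells co-expressing the protein that defines the bodies. Stain by the unchanged protocol, with a secondary spectrally separate from the fluorescent proteins. Confirm detection of diffuse or cytoplasmic fusion, locate the bodies containing fusion fluorescence, and assess antibody enrichment in them.

Success demonstrates detectability, and permits negative endogenous staining to be described as "no detectable enrichment". A fusion that stays outside the bodies validates nothing there. If fluorescent bodies escape staining, classify endogenous recruitment as undetermined.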